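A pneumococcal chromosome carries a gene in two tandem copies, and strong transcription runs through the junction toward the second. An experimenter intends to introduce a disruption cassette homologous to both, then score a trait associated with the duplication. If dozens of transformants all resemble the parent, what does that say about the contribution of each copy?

Identify the disrupted copy in each clone before drawing any conclusion. The need follows from how the colonies are sampled.

Let p be the chance that a recovered single insertion lies in the second copy. Among n independent clones, the chance of having none there is (1 − p)^n. With p = 0.5, this quickly becomes negligible. With p near zero, it stays near one even for dozens of clones.

Matching sequence does not guarantee p = 0.5. At pneumococcal patA, every transformant can carry a first-copy insertion, while the second copy, driven by its new upstream sequence, sustains the phenotype. The cause of the skew is unknown, and p at another locus cannot be assumed. Redundancy and one-sided recovery can therefore give identical phenotypes, and genotyping must separate them.

1. Gather about a dozen colonies across several independent transformations. Aiming for single insertions, prepare six serial 1:10 donor DNA dilutions, transform 10 μl of each, and use the lowest concentration yielding colonies.
2. Perform copy-specific and junction PCRs with a parental control. Reject double insertions and clones missing the junction.
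3. If a needed knockout is absent, try placing one homology arm in sequence unique to its position. This is not an established fix, and it cannot overcome a toxic insertion.
4. To test the second copy indirectly, compare plasmid GFP reporters with no promoter, the native promoter, and the junction plus that promoter. Grow triplicates to an OD660 of 0.5, resuspend cells from 1 ml in 200 μl of PBS, and read fluorescence. Monitor growth, which the junction construct can slow. A brighter junction reporter implicates the second copy without proving it necessary.

With both knockouts and the duplication intact, compare independent clones of each. With only one, conclude about that copy alone, and use steps 3 and 4 only if you need the other.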